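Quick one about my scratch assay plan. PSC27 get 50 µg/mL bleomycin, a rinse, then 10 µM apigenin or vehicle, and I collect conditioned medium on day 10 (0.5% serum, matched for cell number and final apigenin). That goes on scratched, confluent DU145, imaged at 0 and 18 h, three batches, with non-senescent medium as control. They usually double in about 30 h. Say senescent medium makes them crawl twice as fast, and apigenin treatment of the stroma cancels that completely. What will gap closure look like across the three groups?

The signal begins as factors secreted by PSC27 and ends as area covered by DU145. Bleomycin could travel with those factors, but a rinse, ten days of culture and the change into collection medium should leave little. Apigenin travels too, but matching its final concentration means any direct slowing of DU145 is shared by all groups.

At the scratch, area can be filled by division as well as crawling. A 30 h doubling time allows roughly 1.5-fold growth in 18 h, but confluence and 0.5% serum should reduce this considerably, and most daughter cells remain behind the edge. Only the difference in growth between groups matters, and that is unlikely to rival a doubling of speed. At imaging, extra movement goes unrecorded once the edges meet, so the ratio shrinks if controls close more than half the gap. That is unlikely with a reasonably wide scratch in low serum.

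Senescent medium should therefore give about twice the control closure, while medium from apigenin-treated senescent stroma should give about the same closure as control. As a rough illustration, 25% closure with non-senescent medium would correspond to 50% with senescent medium and 25% with the apigenin-treated version.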